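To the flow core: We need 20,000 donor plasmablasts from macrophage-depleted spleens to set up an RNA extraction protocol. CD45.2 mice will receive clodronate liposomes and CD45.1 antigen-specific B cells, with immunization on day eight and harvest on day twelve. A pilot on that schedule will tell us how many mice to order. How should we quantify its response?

The usual concern would be host plasmablasts contaminating the sort, but your CD45 markers separate them. What catches my eye is a readout taken after a treatment that may hit more than its target, since the combined effect is easily misattributed. Fucoidan, for instance, blocks a macrophage uptake receptor yet can inexplicably increase particle uptake too, making the receptor seem unimportant.

Clodronate, for its part, can reduce splenic B cells across the board, which resembles defective priming. This is unexplained and seen only in some labs, so it needs checking whenever the claim is that macrophages drive a response.

You only need a yield, however. Whatever makes the cells scarce, you'll need the same number of spleens, and your pilot already includes any loss. Use counting beads to get absolute live donor plasmablasts per spleen. Multiply by expected sort recovery, divide 20,000 by the result, and round up.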